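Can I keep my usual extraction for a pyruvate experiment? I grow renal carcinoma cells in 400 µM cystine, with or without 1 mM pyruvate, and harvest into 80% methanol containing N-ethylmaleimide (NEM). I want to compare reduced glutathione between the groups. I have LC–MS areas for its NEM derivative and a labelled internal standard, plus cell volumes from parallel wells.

Yes, keep it. NEM misleads when you want free cysteine and the conditions differ in a carbonyl such as pyruvate, because capping releases cysteine from a reversible thiazolidine and counts it as free. Your analyte is glutathione. Its cysteine amino group is already in a peptide bond, so it cannot form that ring. NEM is the right choice here because it protects the thiol from oxidation during handling. Divide the glutathione–NEM area by the internal standard's area, normalise to cell volume, and compare your groups as usual.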